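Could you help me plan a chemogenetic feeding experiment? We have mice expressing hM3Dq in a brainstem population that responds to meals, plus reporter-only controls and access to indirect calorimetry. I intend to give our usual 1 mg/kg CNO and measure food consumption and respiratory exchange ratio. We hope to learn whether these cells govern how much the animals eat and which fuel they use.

Begin by establishing how little CNO you need. Your usual amount may trigger a state resembling torpor, mimicking specific feeding and fuel effects even when reporter controls look normal.

Give vehicle or 0.03, 0.1, 0.3 or 1 mg/kg, since each preparation needs its own calibration. Track energy expenditure in hourly bins, with body temperature readings before treatment and after 2 and 24 hours. Then run the main experiment at the minimum effective dose that keeps both at vehicle levels. Should no such dose exist, report reduced feeding and metabolic suppression jointly.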